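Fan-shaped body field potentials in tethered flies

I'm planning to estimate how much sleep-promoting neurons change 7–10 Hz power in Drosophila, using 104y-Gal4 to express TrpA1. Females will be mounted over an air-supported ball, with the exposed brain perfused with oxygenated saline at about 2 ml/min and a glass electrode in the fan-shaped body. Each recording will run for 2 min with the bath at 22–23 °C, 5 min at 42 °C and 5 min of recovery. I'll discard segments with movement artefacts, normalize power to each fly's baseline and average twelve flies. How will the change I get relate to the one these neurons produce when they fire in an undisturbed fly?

The comparison with baseline assumes that warming does little besides opening TrpA1 in the targeted cells. That channel activates at roughly 25–29 °C, whereas this bath goes to 42 °C, about 20 degrees above baseline. With saline flowing directly over an exposed brain, the tissue should come close to bath temperature. If neural rate processes double every ten degrees, a rough estimate is a fourfold acceleration, enough to move activity into or out of a narrow 7–10 Hz band. Moreover, 42 °C is noxious to flies. It recruits their own heat-sensing pathways, and five minutes can cause synaptic failure and spreading depolarization. These effects could easily equal or exceed the one sought. Electrode drift would probably be minor beside them.

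Normalizing to baseline cannot remove a change that occurs only during heating, and averaging twelve flies preserves it. Discarding movement does not help either, since the remaining segments may preferentially capture heat-induced paralysis. Even recovery on cooling would fit both TrpA1 closure and reversible heat stress.

A further concern is that sustained TrpA1 drive need not resemble natural firing, and 104y also labels cells outside the sleep-promoting population. This matters to any estimate of the natural effect, although it is secondary to the heating here.

The measured change will therefore mostly describe a severely heated brain, with an inseparable contribution from the targeted neurons. Power may rise transiently and then collapse, so the result need not share even the sign of the effect in an undisturbed fly. A better design warms to about 29–31 °C, measured beside the head, and subjects Gal4-only and UAS-only flies to the same ramp. The extra change in experimental flies then estimates the effect of driving these cells. CsChrimson stimulation at constant temperature, with matched light controls, would be cleaner still, and recordings of spontaneous sleep would show how natural the evoked change is.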